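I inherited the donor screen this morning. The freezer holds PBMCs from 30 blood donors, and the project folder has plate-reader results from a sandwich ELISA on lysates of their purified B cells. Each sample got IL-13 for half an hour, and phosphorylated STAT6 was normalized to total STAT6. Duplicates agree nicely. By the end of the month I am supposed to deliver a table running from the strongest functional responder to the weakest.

Above all, I need to measure what these cells do a day later and build my table from that. The ELISA counts phosphorylation whether it came through full-length IL-13Rα1 or its truncated isoform. The short form dampens later responses, and some donors make much more of it, so a strong well could belong to someone whose cells barely respond. Dividing by total STAT6 won't correct that.

I'll thaw fresh vials, purify untouched B cells and set up paired wells, one with 20 ng/mL IL-13 and one without. After 24 hours I'll gate live CD19-positive cells on the cytometer. My score will be percent CD23-positive with cytokine minus percent CD23-positive without it. I mustn't substitute a day-zero stain for the second well, since starting CD23 is erratic and drops quickly in culture.

A small dose and timing pilot should come before the full batch. If positivity nears the ceiling, I'll use less cytokine.

The ELISA values can go in a second column. Human evidence for this mismatch is sparse, so I'll plot the two columns against each other and repeat both ends of the table.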